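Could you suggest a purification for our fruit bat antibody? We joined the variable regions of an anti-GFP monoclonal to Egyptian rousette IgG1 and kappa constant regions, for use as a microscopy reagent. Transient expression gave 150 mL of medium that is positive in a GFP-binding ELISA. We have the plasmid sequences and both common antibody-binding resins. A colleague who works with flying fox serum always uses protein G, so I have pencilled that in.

Try protein A on a small portion first, provided your Fc sequence supports it. Align the Fc against human IgG1 and examine the residues at the CH2–CH3 junction that touch each resin's ligand. A mostly conserved protein A contact surface justifies the attempt, even with a few differences.

Your colleague's experience concerns polyclonal serum, which need not predict a single subclass. Even within flying foxes, serum favours G while recombinant black flying fox IgG1 can be captured on either. For rousette IgG1, treat binding as a prediction until you have run it.

Apply clarified medium well below capacity. Use 25 mM Tris, 25 mM NaCl, pH 7.4 to wash and 100 mM sodium acetate, 150 mM NaCl, pH 3.0 to elute, then neutralise quickly and transfer into PBS. This is slightly gentler than the usual pH 2.7 for G.

Save the unbound fraction and compare its heavy chain with that in the starting medium and eluate. Unbound light chain alone means little. Move to G if much intact antibody remains behind.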